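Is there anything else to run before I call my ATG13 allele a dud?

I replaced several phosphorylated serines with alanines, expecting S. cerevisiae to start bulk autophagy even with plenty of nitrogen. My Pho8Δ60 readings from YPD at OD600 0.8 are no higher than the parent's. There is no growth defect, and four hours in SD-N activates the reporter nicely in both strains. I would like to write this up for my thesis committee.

Repeat the assay after four and eight hours in 200 mM hydroxyurea. This halts division while leaving TORC1 on, giving activated Pho8Δ60 time to build up. In YPD, growth dilutes it so quickly that an allele with moderate activity can pass for wild type. Having no growth defect offers no protection, since both strains end up near the same background. Your SD-N control looks convincing partly because those cells have almost stopped dividing.

Start with triplicate cultures kept exponential overnight at 30 °C, and include synthetic medium if you can. Set the OD600 to 0.3, remove a baseline sample, and add fresh 2 M drug in medium at one-tenth of the final volume. Run drug-free and starved portions too, tracking OD. You are looking for protein-normalized activity that increases in the arrested mutant but not the arrested parent. Should both increase, suspect drug stress.

Only one hyperactive Atg13 allele underpins this advice, so confirm TORC1 activity yourself with a Sch9 phospho-Thr737 blot. Until you have the arrest data, tell your committee that the question remains open.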